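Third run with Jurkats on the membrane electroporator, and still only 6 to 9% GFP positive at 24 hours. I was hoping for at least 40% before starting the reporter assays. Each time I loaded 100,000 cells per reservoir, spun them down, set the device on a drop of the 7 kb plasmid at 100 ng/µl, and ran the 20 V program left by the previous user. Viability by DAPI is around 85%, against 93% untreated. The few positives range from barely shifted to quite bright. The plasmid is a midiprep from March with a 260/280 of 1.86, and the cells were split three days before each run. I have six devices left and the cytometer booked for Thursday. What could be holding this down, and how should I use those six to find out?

My best bet is that 20 V is too gentle, given the good viability. Next is crowding, since only cells touching the membrane receive much DNA. A monolayer holds roughly 7,000 Jurkats per mm², so check your reservoir area. Low DNA concentration and plasmid size come after that.

Confirm that the electrode under the DNA is negative, and split the cells the day before. On Wednesday, run these, keeping pulse timing fixed and staying within the device's rating:

1. Repeat your current conditions as the baseline.
2. Change only the voltage, to 30 V.
3. Use 20 V with 25,000 cells, or fewer if needed for a monolayer.
4. Use 30 V with the lower cell number.
5. Repeat device 4 with plasmid at 400 ng/µl.
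6. Repeat device 4 with a proven small GFP plasmid, ideally driven by EF1α.

The first four separate voltage from crowding. A gain in 5 means DNA is limiting, while a gain only in 6 implicates your plasmid's size, promoter or prep. Check for trapped bubbles, and move devices gently after spinning so the cells stay seated.

On Thursday, compare live GFP positive counts as well as percentages. If all six stay low, check the membrane surface, since freshly spun cells can seal poorly on bare or polyvinylpyrrolidone (PVP)-coated polycarbonate. A thin alumina coating can help, probably by speeding adhesion, but Jurkats barely adhere, so test it beside your current membrane before committing. If nothing approaches 40%, switch to Nucleofection or Neon with the Jurkat program, or gate your reporter assay on a cotransfected marker.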